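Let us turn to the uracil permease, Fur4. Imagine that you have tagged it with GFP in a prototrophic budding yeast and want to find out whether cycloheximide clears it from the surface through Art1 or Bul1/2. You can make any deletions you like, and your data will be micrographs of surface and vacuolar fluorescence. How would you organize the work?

Most people would pick one medium, perhaps proline for its low TORC1 activity, and treat the mutant phenotypes as properties of the permease. The flaw is that an adaptor requirement can depend on the nitrogen source. We know this problem from Can1 in Σ1278b, where cycloheximide requires Bul1/2, but not Art1, on ammonium without Can1 substrates. On proline it seems to require neither, though the evidence there is slim.

For Fur4, then, leave out uracil, because a substrate can provoke endocytosis itself. Grow the wild type and the art1Δ bul1Δ bul2Δ mutant on ammonium and on proline, and image each with and without cycloheximide. That makes eight conditions, and each conclusion you write down should carry the name of its medium.

Wherever the triple mutant still sends Fur4 to the vacuole, report that these adaptors are not required there, and move on to Rsp5 and other arrestins. Where the wild type responds and the triple mutant is protected, use that medium to compare art1Δ with bul1Δ bul2Δ.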